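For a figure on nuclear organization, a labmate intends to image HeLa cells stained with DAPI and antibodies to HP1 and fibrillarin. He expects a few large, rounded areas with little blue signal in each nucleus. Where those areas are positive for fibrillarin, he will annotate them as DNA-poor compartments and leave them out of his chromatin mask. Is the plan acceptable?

The annotation is justified. Equating faint DAPI with missing DNA fails for the Pdd1p heterochromatin bodies of late-conjugating Tetrahymena, whose DNA shows up strongly with an anti-DNA antibody. Here, fibrillarin identifies the areas as mammalian nucleoli, which are independently known to consist mainly of RNA and protein. His interpretation therefore rests on more than the dye, and another DNA stain would not change it. He should label them as DNA-poor nucleoli and draw the mask as proposed.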